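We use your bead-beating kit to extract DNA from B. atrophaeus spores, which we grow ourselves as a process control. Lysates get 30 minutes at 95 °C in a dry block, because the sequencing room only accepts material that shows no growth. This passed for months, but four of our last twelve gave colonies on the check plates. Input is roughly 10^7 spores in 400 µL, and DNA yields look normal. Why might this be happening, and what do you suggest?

Most likely the heat step has too little margin. Bead beating leaves some spores intact, and 95 °C doesn't reliably kill 10^7, so small changes can produce survivors without affecting yield. Hold the affected lysates and check these causes:

1. A new spore crop may be more concentrated or tougher, from different growth conditions or possibly lighter washing. See whether failures began with it, recount it, and reduce the input to 10^5 or 10^6 if your assay allows.
2. Heating may be uneven, or spores may escape it under the cap. Spin down, transfer the supernatant to a clean screw-cap tube, and use a heated lid. Probe a dummy tube in several wells, timing from when it reaches 95 °C.
3. The colonies may be later contaminants. B. atrophaeus is usually orange on TSA, so different colonies or growth from an extraction blank would call for fresh reagents and plates.

The most dependable fix is to centrifuge the lysate for two minutes at about 12,000 g, then pass the supernatant through a sterile, low-binding 0.2 µm spin filter before heating. This removes intact spores while sheared DNA passes through. Compare yields on a split sample first. Longer heating is a fallback, but costs DNA quality.

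Agree the revised method with the sequencing room, validate it over several runs at your highest input, and incubate check plates for at least 48 hours, since injured spores grow late. Recheck it if you change how the spores are grown or washed.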